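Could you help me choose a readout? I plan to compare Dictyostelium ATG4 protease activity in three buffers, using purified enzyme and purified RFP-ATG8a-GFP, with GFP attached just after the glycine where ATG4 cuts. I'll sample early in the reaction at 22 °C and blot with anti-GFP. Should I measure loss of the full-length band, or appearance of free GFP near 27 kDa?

Whenever one product stands for an activity, ask whether making it takes anything more. A repaired cathepsin protease, for instance, can cleave substrates yet fail a probe-labelling test, possibly because it binds the probe poorly.

Your substrate resembles RFP-GFP-ATG8a, which has such a gap. In NH4Cl-treated Dictyostelium, that reporter can lose ATG8a while its fluorophores stay joined at about 54 kDa, so scoring free GFP misses real autophagy.

But that failure needs GFP to remain tethered after the event of interest. Yours sits at the end of the chain, immediately beyond the ATG4 site, so every cut releases one GFP.

Measure free GFP as usual. Early in a reaction, a new band is easier to quantify than a small drop in a strong one. Plot its intensity against time and compare initial slopes between buffers.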